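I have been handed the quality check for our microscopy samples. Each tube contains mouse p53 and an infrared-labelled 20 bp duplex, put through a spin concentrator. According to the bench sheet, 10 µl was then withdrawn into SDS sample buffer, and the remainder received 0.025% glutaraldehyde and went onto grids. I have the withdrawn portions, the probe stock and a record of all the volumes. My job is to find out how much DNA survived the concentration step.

The position of dye on an SDS gel depends on what happened to the complex before it met detergent. Untreated p53 unfolds and lets go of its duplex, which runs far ahead. Mildly fixed p53 can keep a duplex through a cold run, even though glutaraldehyde reacts poorly with that DNA. Dye then appears at the tetramer and higher bands, and counting only free probe would underestimate the total.

Which kind do I have? The sheet mentions glutaraldehyde, but my portions were removed before it went in. They were never fixed, so I can measure the free-probe band as I normally would.

First, I will dilute the probe stock in the same sample buffer to make standards spanning the amounts I expect. A buffer blank will give me a check on background.

Second, I will load known volumes of samples and standards on one gel. I will keep the run short, because a duplex this small could leave the bottom during a long separation.

Third, I will scan the dye at a setting that saturates none of the bands. I will draw equal boxes around the free probe, subtract local background and fit a line to the standards. Any sample above their range gets diluted and rerun.

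Fourth, I will convert each signal to a DNA amount, divide by the volume loaded and correct for dilution in sample buffer. That gives the concentration after spinning. Recovery is that concentration multiplied by the total concentrate volume, divided by the amount of DNA originally added.

Finally, I will stain for protein and compare the monomer bands, since a tube low in both components would suggest a general handling loss. I will report DNA recovery for each tube, with no correction for probe held in oligomers.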